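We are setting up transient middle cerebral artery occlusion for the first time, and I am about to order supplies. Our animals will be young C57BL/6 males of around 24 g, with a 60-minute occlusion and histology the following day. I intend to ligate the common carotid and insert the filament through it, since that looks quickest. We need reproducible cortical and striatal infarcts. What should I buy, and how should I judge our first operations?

The posterior cerebral artery depends on carotid flow in around half of C57BL/6 mice, because its basilar connection is missing. Your route saves perhaps 10–15 minutes, but it risks extra hippocampal and thalamic infarcts that make lesions about twice the intended size.

Plan to enter through a divided external carotid instead, keeping both the common and internal carotids flowing. Buy 0.23 mm filaments with 1.5 mm coatings, because a long coating can block the posterior artery even with the carotid open. Before insertion, place a releasable tie on the pterygopalatine artery, or collateral flow will leave ischemia shallow and uneven. You need all three measures.

Secure the filament when Doppler flow drops sharply. If the fall does not exceed 80%, recheck its position and the tie. At one hour, remove the filament, close the stump, and undo the pterygopalatine tie.

Support comes mainly from one laboratory, and results elsewhere are mixed. Judge your first operations by posterior histology, which reveals damage your probe cannot. If you find any, recheck coating length and carotid patency.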